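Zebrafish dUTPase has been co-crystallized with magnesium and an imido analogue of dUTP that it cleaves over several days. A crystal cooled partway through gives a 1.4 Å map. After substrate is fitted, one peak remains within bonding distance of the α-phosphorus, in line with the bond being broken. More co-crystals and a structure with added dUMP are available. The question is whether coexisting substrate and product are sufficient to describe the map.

Start with what happens at one site. Water attacks opposite the leaving group, phosphorus inverts, and the new oxygen ends up on the attack axis. Call this product's density P. The pose can persist without ordered magnesium or leaving group. With substrate density S surviving in a fraction q of sites, the crystal shows qS + (1 − q)P.

Added dUMP can instead adopt a relaxed pose, R. Subtracting a model built with it leaves (1 − q)(P − R), which is positive at the axial oxygen and mimics a fifth ligand on phosphorus.

To measure P independently, drive q toward zero in identical co-crystals. Without replenished analogue, first-order decay gives q = exp(−kt), so 95% conversion takes about 3/k. Estimate k by assaying drops, sample several ages, and require omit maps with the monophosphate alone. Build P from a ligand-free start.

Now fit S and P, both tetrahedral, to the partly reacted data, estimating q from the leaving group. A vanished peak means the mixture suffices. Distinct poses have been established in only one enzyme, so compare your P and R directly.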